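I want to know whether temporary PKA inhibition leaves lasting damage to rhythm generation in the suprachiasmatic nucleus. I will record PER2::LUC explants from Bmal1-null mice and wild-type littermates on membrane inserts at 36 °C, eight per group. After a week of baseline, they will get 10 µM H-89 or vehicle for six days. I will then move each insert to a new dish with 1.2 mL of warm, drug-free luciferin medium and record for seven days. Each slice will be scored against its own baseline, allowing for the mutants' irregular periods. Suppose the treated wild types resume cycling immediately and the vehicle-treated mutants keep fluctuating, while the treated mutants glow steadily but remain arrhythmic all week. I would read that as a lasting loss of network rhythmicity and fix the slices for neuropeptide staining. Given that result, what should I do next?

Your reading depends on the H-89 being gone during that final week. The steady glow argues against dead tissue, and the vehicle-treated mutants show that time in culture and the transfer do not themselves end the fluctuations. Scoring against each baseline also guards against mistaking the mutants' usual irregularity for a loss. None of that tells you how much drug remains.

Moving an insert carries over a wet membrane and a slice that has been soaking in a cell-permeant inhibitor for six days. If 20 µl came across, it would leave roughly 0.17 µM in the new dish, before counting anything released from the tissue or plastic. That is well below the usual dose for cells, but the retained amount is unknown, and it stays in the dish all week.

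Does the immediate recovery of the wild types show that the remainder is harmless? It shows that it is harmless to slices with intact cellular clocks, which can keep cycling despite weakened signaling. Bmal1-null cells lack that clock, and their fluctuations depend on communication across the network, in which cAMP signaling is important. A residue that wild types tolerate could therefore keep the mutants flat. You would see exactly your proposed result, with no lasting damage at all. Staining would not settle it, because continuing inhibition could itself alter neuropeptide levels, and fixation would remove your chance to see recovery.

I cannot tell which explanation is right, but the reversible one is plausible and cheap to test, so keep the slices alive. Wash the inserts through several generous changes of warm, drug-free medium over a day, then record for another week in fresh dishes. Give the vehicle-treated mutants the same washes, so that you know older mutant slices can still fluctuate after that handling. If rhythms return, the loss was reversible. If the treated mutants stay flat while those controls continue, fix them then, with much better grounds for a lasting effect of H-89, though it inhibits other kinases besides PKA.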